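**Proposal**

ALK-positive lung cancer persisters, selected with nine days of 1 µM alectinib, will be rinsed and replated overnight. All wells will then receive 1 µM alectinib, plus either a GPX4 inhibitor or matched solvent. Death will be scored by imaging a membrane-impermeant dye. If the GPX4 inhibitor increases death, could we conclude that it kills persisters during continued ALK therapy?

**Review**

Slow metabolism can distort viability assays in persisters, but you count dead cells directly. I also considered the short gap after pretreatment, since controls that already carry an input conceal its importance. A leaf, for example, probably methylates introduced DNA unaided, making an added methylating enzyme seem irrelevant.

Here, ALK will probably remain suppressed through the night off alectinib. That would undermine a claim that the GPX4 inhibitor works without ALK inhibition, which needs wells where ALK is active. Your claim needs no such wells. You deliberately return alectinib to both arms, so lingering suppression merely contributes to the intended condition.

The conclusion would stand. Proceed on this schedule, compare death between the two arms, and describe any increase as killing in the presence of alectinib.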